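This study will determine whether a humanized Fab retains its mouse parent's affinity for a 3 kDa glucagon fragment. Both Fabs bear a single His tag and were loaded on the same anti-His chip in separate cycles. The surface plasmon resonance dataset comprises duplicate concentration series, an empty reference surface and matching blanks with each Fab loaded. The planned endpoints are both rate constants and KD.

After double referencing, curves will be screened for dose-dependent downturns and below-baseline tails. Unless reference binding explains them, these suggest antigen-triggered release of the much heavier Fab, which blanks cannot reproduce and which could masquerade as an affinity difference.

Affected series will not be fitted globally. Association will be truncated before declining and fitted to R = Req × (1 − exp(−kobs × t)), and regression of kobs on concentration will provide ka. Dissociation will be fitted independently to R = A × exp(−kd × t) + offset, with the offset free to fall below zero. KD will equal kd/ka. Since this correction is unvalidated, alternative windows will test its stability.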